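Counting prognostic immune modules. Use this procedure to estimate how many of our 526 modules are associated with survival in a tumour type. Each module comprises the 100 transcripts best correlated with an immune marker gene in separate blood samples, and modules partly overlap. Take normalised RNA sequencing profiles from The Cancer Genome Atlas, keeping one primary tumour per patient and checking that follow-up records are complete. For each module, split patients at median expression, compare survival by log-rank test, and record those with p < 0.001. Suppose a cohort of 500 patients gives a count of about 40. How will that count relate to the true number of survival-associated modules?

With 526 tests, the first thing to consider is how many would pass by chance. If no module were related to survival, a threshold of 0.001 would give an average of 526 × 0.001, or about 0.5, false positives. A count of 40 is roughly 75 times that. Overlap between modules makes chance hits tend to arrive together, but it does not raise their average number, and even the most extreme clustering could produce 40 in only about 1% of such cohorts. The modules were defined in separate samples and the split is fixed at the median, so neither has been tuned to these patients' outcomes.

The expected false discovery proportion is therefore roughly 1%, although overlapping modules may be reporting the same underlying immune signal. The strict threshold will also miss some weak associations. The count of about 40 is a sound, conservative estimate: nearly all of those modules should be truly associated with survival, and the true number is likely to be at least that large.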